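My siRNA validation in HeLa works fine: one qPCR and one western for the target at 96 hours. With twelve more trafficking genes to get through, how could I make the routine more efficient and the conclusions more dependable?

I'd batch the genes by reverse transfecting in 96-well plates, using three separate siRNAs per gene at 5 to 10 nM. Include a non-targeting control and your validated siRNA on each plate.

Screen at 48 hours by direct-lysis qPCR with two reference genes. Take the best two siRNAs giving at least 70% knockdown into 12-well plates for westerns at 72 to 96 hours, since many trafficking proteins turn over slowly. Normalize to total protein and run your functional assay in parallel.

Trust phenotypes that both siRNAs produce in three independent transfections, and confirm key hits with an siRNA-resistant rescue. For hits in a complex, also blot the closest partners, which may fall with the target and contribute to the phenotype. If they drop, report a combined depletion. If you expect few hits, starting with pools is cheaper. Loading control lysate at 100%, 50% and 25% makes depletion much easier to judge.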